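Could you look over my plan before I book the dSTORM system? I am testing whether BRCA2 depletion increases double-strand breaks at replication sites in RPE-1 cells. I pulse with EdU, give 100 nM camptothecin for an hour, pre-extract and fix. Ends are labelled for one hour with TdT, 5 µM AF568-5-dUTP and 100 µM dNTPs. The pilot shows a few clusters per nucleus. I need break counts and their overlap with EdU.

Counts taken straight from that pilot would probably be too low. TdT appears to favour natural dNTPs strongly over dye-dUTP, so some breaks acquire tails you cannot see. Fix the labelling first.

1. Make the dye nucleotide the majority substrate. Per coverslip, mix 50 µM AF568-5-dUTP, 10 µM total dNTPs and roughly 4 µL of kit enzyme in 100 µL of TdT buffer.
2. Extend the reaction to 12 hours at 37 °C, protected from light and drying.
3. Rinse three times in PBS, block for 30 minutes, and only then do the EdU click and antibodies.
4. Because this recipe has only qualitative support, titrate dNTPs and time on matched damaged samples. Work where background-subtracted counts level off and no-TdT signal remains low.
5. Test specificity, since other 3′ ends also label. Overlap with Ku or MRE11 should rise after neocarzinostatin (200 ng/mL, one hour), but not after hydroxyurea (1 mM, four hours).
6. Randomly reposition one channel's clusters within each nucleus about 20 times, and divide observed EdU overlaps by the randomized mean. Chance gives 1, but replication sites exceed that without damage, so compare against untreated cells.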